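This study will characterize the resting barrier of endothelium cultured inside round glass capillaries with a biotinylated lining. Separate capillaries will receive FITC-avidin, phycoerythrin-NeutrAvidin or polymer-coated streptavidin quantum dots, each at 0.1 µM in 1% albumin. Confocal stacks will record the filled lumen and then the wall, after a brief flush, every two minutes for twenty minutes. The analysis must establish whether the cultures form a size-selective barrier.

**Primary comparison.** Size selectivity will be judged from the two proteins alone, because both pass through junctions. The dots appear to travel through cell bodies, so fitting all three tracers against diameter could make a sound barrier look unselective.

**Expected order.** We anticipate dots first, avidin second and the 300 kDa conjugate last. A dot value around four times that of avidin will not count as junctional leakage. This expectation is provisional, since it derives from a single cell type and dot formulation.

**Calculation.** After verifying linear fluorescence and excess binding capacity in cell-free capillaries, we will compute P = (dI/dt)(d/4)/I₀. Here dI/dt is the slope of the wall signal, I₀ is the total luminal signal in the same segment, and d/4 is the volume-to-area ratio for diameter d.

**Route assignment.** Deposits will be mapped against cell borders and nuclei, with a final exposure to 10 nM platelet-activating factor to reveal protein leak sites. Lines and corner spots will be scored as junctional, and diffuse signal as probably transcellular. Dot permeability will be labeled apparent unless the signal survives cell removal.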